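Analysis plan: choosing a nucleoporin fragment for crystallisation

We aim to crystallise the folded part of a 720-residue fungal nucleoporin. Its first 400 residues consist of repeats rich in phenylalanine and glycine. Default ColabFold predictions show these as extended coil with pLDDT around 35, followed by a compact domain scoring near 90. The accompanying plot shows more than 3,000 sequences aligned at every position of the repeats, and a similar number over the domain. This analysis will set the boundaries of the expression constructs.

We will set the boundaries from the existing predictions. Excluding repeats on the strength of a predicted coil is unsafe when the default MMseqs2 search has left them nearly unaligned, because missing information can itself produce coil. In that circumstance, a Jackhmmer search may recover far more sequences and reveal a candidate fold. Our repeats already have thousands of sequences at each position, so that explanation does not apply, and no second search is scheduled.

We will locate the start of the folded domain from the rise in pLDDT and the block of low predicted aligned error, checking that the five models agree. We will then design three constructs beginning approximately 5, 10 and 20 residues before that boundary, without cutting a predicted helix or strand. Soluble expression and size-exclusion chromatography will determine which enters crystal screens.

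The report will give the search settings, with depth and pLDDT for each region. It will describe the omitted repeats as predicted to be disordered and will draw no conclusions from their coordinates.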